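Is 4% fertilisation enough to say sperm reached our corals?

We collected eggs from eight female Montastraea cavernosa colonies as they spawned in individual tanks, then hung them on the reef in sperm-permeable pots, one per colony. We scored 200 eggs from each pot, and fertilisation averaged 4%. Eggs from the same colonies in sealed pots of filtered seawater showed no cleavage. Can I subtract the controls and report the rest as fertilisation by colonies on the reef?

Yes, you can. The case in which that subtraction misleads is a hermaphrodite capable of selfing. Its eggs are collected along with its own sperm, which can account for all of a low fertilisation rate even when sealed controls look blank. Offspring genotypes are then needed to identify the source.

Your eggs came from females of a species with separate sexes, spawning in individual tanks. The donors supplied no sperm, so any fertilisation required another colony. You can use the ordinary analysis without paternity testing.

1. For each pot, divide normally cleaving embryos by all eggs and embryos scored. Use the same criteria throughout, and do not count broken or irregularly fragmenting eggs as embryos.

2. Subtract the value for the same female's sealed pot. This control checks for sperm introduced during handling and for eggs dividing without sperm. Yours are all zero, so the values stay as they are.

3. Average the eight values, which gives your 4%. Show the individual values too, because sperm plumes are patchy and one pot may contribute much of the total.

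4. Calculate a confidence interval with pots as the replicates. Eggs in one pot share a mother and a parcel of water, so treating them as 1,600 independent observations would overstate your precision. An intercept-only quasibinomial model of the eight pairs of fertilised and unfertilised counts is a reasonable choice.

5. Report egg age at deployment, time in the water, mesh size, position and any observations of males spawning. Enclosed eggs cannot drift and mesh can slow water exchange, so the estimate applies to those conditions.

You can then write that sperm from colonies on the reef fertilised an average of 4% of the enclosed eggs that night, giving your interval and noting that no cleavage occurred in the controls.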